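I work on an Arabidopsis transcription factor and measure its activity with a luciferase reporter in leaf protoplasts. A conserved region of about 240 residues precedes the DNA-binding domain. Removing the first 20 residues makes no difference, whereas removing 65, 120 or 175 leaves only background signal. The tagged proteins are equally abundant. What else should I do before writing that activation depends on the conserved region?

Your priority is a construct that lacks all of it. The three inactive proteins each begin inside the region, so each may carry an incomplete fold that interferes with everything downstream. Equal abundance cannot exclude this, and activity sometimes reappears once the last of the fragment is gone.

1. Use an alignment and a structure prediction to choose about three starts near residue 240, keeping the DNA-binding domain intact.
2. Build these, along with the conserved region by itself.
3. Normalize for transfection and calculate 100 × (construct − empty vector) / (full length − empty vector). Plot this against the number of residues removed, looking for a rise at the boundary.
4. Assay constructs even if they look mostly cytoplasmic, since a small nuclear pool may suffice.
5. Repeat any positive result with independent clones.

If the signal returns, report the region as dispensable for this reporter and state the reduction. If it stays at background although the proteins accumulate and bind DNA, your claim gains support. For now, write that these truncations abolish activation and that the requirement is unresolved.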